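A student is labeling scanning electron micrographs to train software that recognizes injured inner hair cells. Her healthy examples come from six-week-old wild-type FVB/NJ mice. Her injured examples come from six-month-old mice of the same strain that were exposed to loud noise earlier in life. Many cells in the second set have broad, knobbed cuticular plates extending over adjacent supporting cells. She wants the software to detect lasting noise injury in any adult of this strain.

Question 1. What might the software actually learn from these labels?

It might learn age. Unexposed FVB/NJ mice can develop enlarged, knobbed plates by about four months and overhangs by six. With only young cells labeled healthy, it could call normal older cells injured. Being adult and hearing well does not guarantee an unchanged surface.

Question 2. What is the most important repair?

She should add unexposed mice at every age the software will assess, matching background, cochlear position and viewing angle. She should record area and knobs separately, redefine injury against those controls, and relabel the images. If the software flags many older controls withheld from training, it is probably still detecting age. These mice also show whether her colony has the change, which has been described in only one.

Question 3. How should she label bulges that remain ambiguous?

She should withhold them until she has examined comparable cells in radial sections by transmission electron microscopy. Dense, uniform material throughout the plate supports a healthy label. A discontinuous plate, or one displaced sideways beneath a protruding apex, supports pathology.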